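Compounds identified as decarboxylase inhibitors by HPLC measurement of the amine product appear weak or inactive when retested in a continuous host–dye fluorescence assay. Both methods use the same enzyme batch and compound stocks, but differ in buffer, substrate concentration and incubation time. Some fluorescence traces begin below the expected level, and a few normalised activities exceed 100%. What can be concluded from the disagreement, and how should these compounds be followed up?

The disagreement does not show that the HPLC hits are false, because the conditions differ and the low starting signals suggest reporter interference from the compounds or their solvent. HPLC measures product directly, so give it more weight for now. Activities above 100% are more likely to reflect normalisation artefacts or noise than activation.

Follow up in this order:

- Test for interference by adding each compound to host and dye without enzyme, then running a product standard curve with substrate present. A changed baseline or response indicates host binding, quenching or absorbance. Controls with dye alone help distinguish optical effects from displacement.
- Titrate the vehicle alone against solvent-free reporter. DMSO competes with the dye DSMI for cucurbit[6]uril, so a routine 0.5% can erase most of that pair's window even with matched controls. Other pairs need their own check. If solvent interferes, use aqueous or more concentrated stocks, or dilute reaction aliquots into the reporter, confirming that product remains detectable.
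- Run one reaction under the fluorescence conditions and measure it both ways, quenching aliquots for HPLC at low conversion. If only HPLC shows inhibition, the reporter is misleading. If neither does, the conditions are responsible, or the original hit was an artefact.
- Where conditions matter, vary them individually. Higher substrate weakens competitive inhibitors, short incubations miss slow binders, and pH or excess cofactor can alter potency. Start with substrate near Km, with and without a 30-minute preincubation.

Reanalyse existing traces using initial slopes, since dividing by a depressed starting signal can inflate activity. Baseline subtraction alone will not correct altered sensitivity.

Rank interfering compounds by HPLC, checking product recovery with a spike, and confirm that inhibition survives 0.01% Triton X-100 to screen out aggregators.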